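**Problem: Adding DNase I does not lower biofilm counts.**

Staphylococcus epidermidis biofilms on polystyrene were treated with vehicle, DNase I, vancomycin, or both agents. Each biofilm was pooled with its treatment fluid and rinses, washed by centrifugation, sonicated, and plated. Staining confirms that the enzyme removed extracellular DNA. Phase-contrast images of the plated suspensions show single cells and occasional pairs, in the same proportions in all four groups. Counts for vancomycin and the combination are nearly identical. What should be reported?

The usual approach is to compare log10 counts for the antibiotic with and without enzyme, and its flaw is that a clump yields one colony, just as a single cell does. That matters when clusters survive processing in the antibiotic group but come apart in the enzyme group. The enzyme then raises the number of colonies per survivor, which can conceal extra killing.

Here, however, the suspensions that went onto the plates were equally well dispersed in every group. A colony represents about the same number of living cells throughout, so the direct comparison is sound. Cells that detached during treatment were also collected.

1. Convert the count from each independent biofilm to log10 CFU.
2. Subtract the vancomycin mean from the combination mean.
3. Calculate a 95% confidence interval for that difference.

If the interval includes zero, report that DNase I gave no detectable extra killing under these conditions, and state the largest benefit that the interval allows. No further digestion or correction is needed.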